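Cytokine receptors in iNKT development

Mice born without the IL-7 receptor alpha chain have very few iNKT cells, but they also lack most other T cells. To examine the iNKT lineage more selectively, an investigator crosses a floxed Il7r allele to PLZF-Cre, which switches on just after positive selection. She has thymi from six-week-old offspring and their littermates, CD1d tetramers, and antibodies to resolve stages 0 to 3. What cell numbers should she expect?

The answer depends on when the receptor disappears. PLZF-Cre can excise late and incompletely, and existing protein lingers. With Il2rb, this leaves iNKT numbers, stages and subsets normal despite a severe germline defect. Il7r needs its own pilot. Genotype sorted cells at each stage, and calculate residual receptor from fluorescence intensities as (deleted − background) / (stage-matched control − background). Without a reporter marking deleted cells, inspect the whole staining distribution. Predict depletion only if most cells lose the protein before they need it. Normal counts show tolerance only of the loss achieved.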